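Poor memory seems the obvious reason why adults find fewer rewards once a demonstration is hidden. Yet a minority, for unknown reasons, copy every choice, failures included. Averaging disguises their distinct strategy as mild forgetting in everyone.

Likewise, trained mice choosing between two sides can appear to repeat mistakes. Attentive mice tend to switch after an error, but inattentive spells of favouring one side outweigh this. Both summaries blend things that behave differently.

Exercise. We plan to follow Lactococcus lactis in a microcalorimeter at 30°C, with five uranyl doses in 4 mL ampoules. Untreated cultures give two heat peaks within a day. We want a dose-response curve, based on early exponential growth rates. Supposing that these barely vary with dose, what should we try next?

Solution. One number represents a process with several parts, and wherever parts respond differently, a strong effect can vanish. Here maximal rate and nutrient saturation can offset each other within the initial rate, as the mice's two states do. The second phase resembles the copiers, except that it is left out altogether. We could wrongly declare uranyl harmless.

Before raising the doses, reanalyse the complete traces, since an unchanged start can conceal compensation or a strongly altered later phase. Plot heat flow P against cumulative heat H, and divide the curves at the transitions. Keeping H cumulative, fit each phase with P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 is the heat at nutrient exhaustion. Compare the maximal rate r0 and half-saturation constant Hf with those of the matching control phase, reading a larger Hf as lower apparent affinity.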